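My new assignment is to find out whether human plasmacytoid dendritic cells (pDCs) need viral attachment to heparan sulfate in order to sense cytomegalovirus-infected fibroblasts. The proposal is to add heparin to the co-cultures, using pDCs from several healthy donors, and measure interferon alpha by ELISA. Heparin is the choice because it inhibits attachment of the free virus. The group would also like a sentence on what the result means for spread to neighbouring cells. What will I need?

Our rationale comes from free virus, but my wells will contain infected cells. That gap matters for HTLV-1. With an infected line, 50 U/mL heparin raises pDC contacts and interferon without detectably changing transmission, for reasons that aren't established. Whether cytomegalovirus behaves that way is open, so I have to test it.

I'll first check when heparin was added in the work we're borrowing from. Then I'll split each donor's cells between no heparin and a range of doses.

The ELISA can't supply the sentence about spread, so I need a parallel transmission readout. Both assays need an inhibitor known to work against cell-associated cytomegalovirus. The envelope receptor-binding domain fills that role for HTLV-1, but I must find one suited to our virus.

I'll also stimulate pDCs with a TLR7 agonist, with and without heparin, since a shift would suggest an effect on the pDCs themselves. Contacts get their own count.

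I'll write "blocks sensing" only if interferon drops while the agonist response holds, and "blocks spread" only if measured transmission drops.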